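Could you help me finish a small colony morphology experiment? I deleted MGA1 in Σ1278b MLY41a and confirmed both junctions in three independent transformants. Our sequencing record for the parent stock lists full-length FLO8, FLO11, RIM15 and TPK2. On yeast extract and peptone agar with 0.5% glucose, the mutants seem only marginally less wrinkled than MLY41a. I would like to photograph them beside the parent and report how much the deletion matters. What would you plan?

A knockout's appearance reflects both the deleted gene and any background mutation that interacts with it. In this lineage, that becomes a problem with MLY40α, whose RIM15 nonsense allele does little alone but makes mga1Δ and tpk2Δ look far more severe. Your parent is MLY41a, and its RIM15 has been sequenced and is intact. Your strains also share ploidy and mating type, so the ordinary parental comparison is right.

1. Plate the parent and all three transformants on one batch of your medium, with similar colony spacing and replicate plates.
2. Incubate them together, and photograph them on day six under the same lighting.
3. Have a colleague score coded photographs against a fixed wrinkling scale.
4. Show the scores for each transformant beside those of the parent, so readers can judge their agreement.

If the small difference holds up, report a slight reduction in complexity under these conditions. If it falls within the variation between plates, report no clear effect. Either is reasonable for mga1Δ, and you can finish with the strains you have.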